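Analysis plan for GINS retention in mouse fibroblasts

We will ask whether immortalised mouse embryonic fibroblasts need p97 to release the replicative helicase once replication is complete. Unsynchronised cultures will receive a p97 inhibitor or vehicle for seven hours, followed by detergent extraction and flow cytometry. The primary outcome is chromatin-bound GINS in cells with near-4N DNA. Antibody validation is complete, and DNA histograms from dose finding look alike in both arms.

Matching histograms will not count as evidence of cycling, because slowing all phases equally preserves them. This appears to happen in human lines and needs testing in ours.

Parallel cultures will receive 10 µM EdU for 30 minutes, washed out before dosing. At baseline, midway, seven hours and control S-phase completion, we will calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak) for undivided labelled cells. Retention will support failed release only if both arms advance equally and a separate endpoint pulse shows normal synthesis. Otherwise, we will report that stalled forks may contribute.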